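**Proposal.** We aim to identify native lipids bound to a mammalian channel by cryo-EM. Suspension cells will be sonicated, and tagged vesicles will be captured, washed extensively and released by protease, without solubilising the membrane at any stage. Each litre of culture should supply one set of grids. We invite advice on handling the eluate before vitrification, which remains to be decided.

**Review.** Stripping of bound lipids is the obvious concern, but the channel never leaves its bilayer.

My concern is that weak features will be sought in a mixture that has had no final cleanup. An image sums the target and everything above and below it, so small impurities probably erode the signal without announcing themselves. Here they could include the releasing enzyme, host proteins and membrane scraps. Lipid densities are easily lost as a map worsens, and an occupied site could be reported as empty.

Please specify size exclusion, with grids made from the void peak. Resin washing alone can leave cell-derived vesicles with poor contrast and uneven distribution. The column can improve both without fractionating them, probably by delaying the smaller material. Support comes from a single channel, and recovery is unknown.

Concentrate the eluate to 0.5 ml, give it 2 minutes at 10,000g, and apply it to a Superose 6 Increase 10/300 in elution buffer at 4 °C. Expect the void at 8.5–9 ml, and inspect later fractions for very small vesicles if the yield is low. Take the pool down to about 30 µl and vitrify without delay.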